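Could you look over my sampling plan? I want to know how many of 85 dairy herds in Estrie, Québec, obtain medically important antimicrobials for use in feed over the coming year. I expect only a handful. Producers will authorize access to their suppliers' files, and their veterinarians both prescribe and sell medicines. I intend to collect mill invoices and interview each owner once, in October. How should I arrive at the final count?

The usual approach is to accept the invoice list once interviews confirm it, but the two can agree perfectly and omit the same herds. Premixes bought from a veterinarian bypass the mill. Why interviews miss those buyers too is unknown.

Use your authorizations to get prescriptions and premix sales from every practice serving the 85 herds. Check them against your list one herd at a time, tracing each prescription to a delivery, a clinic sale or no purchase. Add every extra buyer. If you can't get those files, report your count as a minimum.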